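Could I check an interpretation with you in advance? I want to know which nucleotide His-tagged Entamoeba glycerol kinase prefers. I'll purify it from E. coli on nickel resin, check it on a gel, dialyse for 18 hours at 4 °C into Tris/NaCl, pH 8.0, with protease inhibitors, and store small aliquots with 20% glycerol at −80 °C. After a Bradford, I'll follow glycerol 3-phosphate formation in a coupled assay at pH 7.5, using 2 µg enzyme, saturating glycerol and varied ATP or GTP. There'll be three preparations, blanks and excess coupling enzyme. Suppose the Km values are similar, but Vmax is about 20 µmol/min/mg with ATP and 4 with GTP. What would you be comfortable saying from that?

Let's start with what freezing could cost us. If half the enzyme died, the true rates would be 40 and 8 µmol/min/mg, leaving the ratio and Km values unchanged. To create a fivefold difference, the GTP aliquots would have to lose 80% of their activity relative to the ATP ones, which is implausible for matched aliquots in 20% glycerol at −80 °C. Carried-over glycerol is harmless because we're saturating with it anyway.

Next we check whether anything runs out. Our 2 µg makes 40 nmol/min with ATP and 8 with GTP. In an assumed 1 ml, 1 mM nucleotide supplies 1,000 nmol, so we use at most roughly 4% per minute. Lower concentrations or smaller volumes need earlier readings, and a standard oxidase/peroxidase readout in excess should keep up at pH 7.5. Any depletion or lag would mainly trim the faster ATP rate, so it wouldn't create the preference.

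We can comfortably say that the recombinant enzyme uses both nucleotides but prefers ATP under these conditions, with about fivefold higher Vmax and Vmax/Km. The preference comes from faster turnover, and we'd report the absolute rates as those of the thawed, His-tagged preparations.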